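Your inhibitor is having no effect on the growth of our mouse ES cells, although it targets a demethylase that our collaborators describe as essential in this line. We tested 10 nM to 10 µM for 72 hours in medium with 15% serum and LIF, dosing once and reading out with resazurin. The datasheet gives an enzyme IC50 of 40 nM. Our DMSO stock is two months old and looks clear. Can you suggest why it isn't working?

My best bet is that 72 hours is too short, although we first need to know whether the compound is inhibiting the enzyme in your cells. Growth effects of demethylase inhibitors often take many divisions to appear. Try 0.1, 1, 3 and 10 µM for 7 to 10 days, replacing medium and compound daily, with matched DMSO at 0.1% or less. Count and reseed equal numbers every two days, since ES cells can overgrow and saturate resazurin by day three, hiding a difference.

The most informative check is to measure the substrate methyl mark at 48 to 96 hours, ideally beside a knockdown or a structurally unrelated inhibitor. For a histone mark, blot against total histone, or use ChIP-qPCR at known targets if genetic loss doesn't alter global levels.

If the mark does not rise, suspect inadequate exposure. The 40 nM IC50 describes purified enzyme, and cellular potency can be a hundredfold weaker through poor entry, serum binding, breakdown or, for Jumonji enzymes, competition with 2-oxoglutarate. Daily dosing addresses breakdown, and a short comparison in serum-free medium tests binding. Poor entry calls for a cell-permeable analogue or prodrug. Your stock is a less likely culprit, but clarity doesn't prove integrity, so make fresh single-use aliquots.

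If the mark rises and growth stays normal, the inhibitor is working and catalysis may simply be unnecessary for growth. Knockouts also remove a protein's scaffolding functions. Ask your collaborators what they actually observed, and in which medium, because failure to recover null clones or a differentiation defect would not establish a requirement for proliferation.

The decisive fallback is acute depletion, followed by rescue with wild-type or catalytically dead enzyme. If both restore growth, you should not expect a catalytic inhibitor to stop it, and a degron would suit your purpose better.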